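Can a measurement be perfectly repeatable and still count the wrong things? Plant scientists give leaves heavy carbon to learn how much of a compound called malate serves photosynthesis. The labelled share can settle at a reproducible value that is too high, probably because unrelated stocks of malate gradually acquire heavy carbon as well.

Any signal with several sources will exaggerate the one that gets all the credit, and repetition cannot expose the mistake.

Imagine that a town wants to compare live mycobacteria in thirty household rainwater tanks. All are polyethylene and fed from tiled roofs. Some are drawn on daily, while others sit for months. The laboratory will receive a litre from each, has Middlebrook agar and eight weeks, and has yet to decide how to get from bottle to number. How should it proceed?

Many organisms can make a colony, just as several stocks can take up a label. Drinking-water laboratories narrow the field with 0.04% cetylpyridinium chloride, an antiseptic that mycobacteria tolerate relatively well, for 30 minutes before antibiotic-free plating. But some competitors persist, and in neglected tanks they could create false mycobacterial hot spots.

Rainwater needs its own check, but the weakness is established for taps. Where stagnant water teems with bacteria, the biggest counts may be less than one-tenth confirmed mycobacteria. Cleaner taps give three-quarters or more. Even abundant mycobacterial DNA in the water doesn't vouch for the colonies.

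The laboratory should therefore pair the treatment with a general bacterial tally, the heterotrophic plate count. Where that is high, it should plate several volumes and try antibiotic-containing agar alongside, checking recovery. For every tank, it should identify at least a random tenth of the colonies and multiply the count by the fraction confirmed.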